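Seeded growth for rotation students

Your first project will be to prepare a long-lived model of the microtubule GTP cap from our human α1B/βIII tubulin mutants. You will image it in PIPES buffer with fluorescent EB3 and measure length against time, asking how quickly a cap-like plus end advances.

1. Thaw both αE254Q and αE254N. Q looks like the natural choice, being the mildest change, but alone it outgrows wild type, nucleates nearly three times as fast and curves more with EB3.

2. Prepare 2 µM Q plus 8 µM N in PIPES buffer with 1 mM GTP. Keeping Q at one fifth gives essentially wild-type growth, nucleation and straightness.

3. Add 40 nM fluorescent EB3 so that the lattice is visible.

4. Warm this mixture on the seeds to start assembly, and measure your speeds from it.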